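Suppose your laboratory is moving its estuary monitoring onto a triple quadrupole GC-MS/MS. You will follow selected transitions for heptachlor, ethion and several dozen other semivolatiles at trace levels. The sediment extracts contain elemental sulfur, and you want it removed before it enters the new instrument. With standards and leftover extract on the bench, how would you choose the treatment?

The snap answer, "pesticides, so no copper," stretches a warning about powder too far. In clean solvent, coarse granules, acid-activated and rinsed, leave about 80–90% of heptachlor and ethion after overnight refrigeration. Fewer semivolatiles recover badly than with the alternative, tetrabutylammonium sulfite. That isn't established for trace levels or real extracts, so spike your extract in triplicate at working levels, clean it with granules, and subtract the treated, unspiked result. Check sulfur in full scan, since your transitions won't show it. Keep granules if both checks pass, and otherwise compare the sulfite treatment.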